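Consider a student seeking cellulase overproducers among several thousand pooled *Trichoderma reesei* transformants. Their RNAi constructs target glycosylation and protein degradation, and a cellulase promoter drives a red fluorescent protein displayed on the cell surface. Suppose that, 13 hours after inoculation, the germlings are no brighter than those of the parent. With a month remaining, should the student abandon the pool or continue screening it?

The student should continue, but sample later. A library of this kind can look parental as germlings even though it contains hypersecretors, for reasons that remain unsettled. After 72 hours on cellulose, its mycelium can be digested into protoplasts that may still fluoresce and can include a brighter subpopulation. Sorting and regenerating these takes about an extra week. It is a workable route to improved clones, with no established advantage over random picking. Because a bright protoplast does not always yield a better producer, the student should retain only clones that surpass a marker-matched parent in flask assays.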